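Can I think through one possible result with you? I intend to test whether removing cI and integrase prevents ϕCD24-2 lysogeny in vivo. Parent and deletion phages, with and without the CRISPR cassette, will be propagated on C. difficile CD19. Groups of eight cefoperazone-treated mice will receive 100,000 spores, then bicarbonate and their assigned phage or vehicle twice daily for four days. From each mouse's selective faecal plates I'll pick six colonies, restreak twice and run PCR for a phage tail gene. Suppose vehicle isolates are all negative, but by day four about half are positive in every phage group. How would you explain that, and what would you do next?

Let's first ask what a positive colony means. Negative vehicle isolates argue against our primers detecting a resident CD19 sequence. Free phage from faeces could contaminate the first plate, but passive carry-over is unlikely to survive two restreaks in half the isolates. A persistent, unintegrated infection could survive them, however, and tail PCR cannot distinguish that from a prophage.

Next, is the retained phage really the mutant? Even a little parent phage in a deletion stock could matter, because its immune lysogens would be strongly selected over four days. Alternatively, CD19's own mobile elements could supply repression and integration functions, or recombine with the phage during propagation or infection.

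Our working reading is that the deletion failed to prevent phage carriage, with or without CRISPR, most likely because the missing functions were supplied or regained. Similar day-four frequencies don't imply similar lysogenisation rates, since selection amplifies rare events.

We would first run PCR across the deletion in both stocks and isolates. Then we would sequence several positives for phage–chromosome junctions and cassette integrity, and test immunity and mitomycin C induction. Restored genes indicate contamination or recombination, an integrated deletion genome indicates help from the host, and unstable carriage without junctions indicates pseudolysogeny.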